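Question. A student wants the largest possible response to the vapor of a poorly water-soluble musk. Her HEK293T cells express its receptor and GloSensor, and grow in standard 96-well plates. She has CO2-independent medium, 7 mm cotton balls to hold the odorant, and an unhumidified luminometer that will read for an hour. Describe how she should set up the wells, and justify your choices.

Model answer. The stimulus must cross a layer that also sustains the thing detecting it. In any such arrangement, transport theory favors a thinner layer, but only on the assumption that the detector performs equally well at every thickness. A living detector may lose more from the change than it gains in supply.

Here the layer is the medium, and the detector is the cell with its reporter. Shallow medium may allow drying and osmotic stress, and it holds less substrate, though these explanations have not been separated. If she drained the wells to help the musk through, she could mistake a good receptor for a feeble one.

Theory cannot say which effect wins. As a matter of observation, thinning weakens this assay: she should expect about a third as much peak signal at 20 µL as at 50 µL, for a hydrophobic musk much as for a fairly soluble phenol.

She should load the cells for two hours at 37 °C in medium with 4% GloSensor reagent, and leave 50 µL per well, about 1.6 mm deep. After placing the cotton above the liquid and equilibrating for 20 minutes, she should apply 150 µL of 100 µM odorant to the cotton. The optimum may lie higher, but she should start at 50 µL and match it in every well.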